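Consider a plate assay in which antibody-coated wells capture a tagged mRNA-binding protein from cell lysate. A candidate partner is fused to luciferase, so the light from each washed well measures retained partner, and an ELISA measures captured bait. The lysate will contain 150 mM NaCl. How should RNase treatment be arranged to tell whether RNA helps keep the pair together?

Raise the salt in some aliquots before adding the enzyme. The reason follows from what a well measures.

Background-corrected light, L, is proportional to captured bait, B, multiplied by the partner retained per bait. Dividing L by B therefore removes differences in capture. Salt can itself change retention, so isolating the effect of digestion takes a control at the same salt:

R = (L/B with RNase) / (L/B without RNase).

An R near one says only that the partner stayed. Several partners of overexpressed CERKL stay after digestion at 150 mM, yet are reduced by digestion at high salt, which they otherwise tolerate. Tight packing possibly protects the RNA in ordinary buffer. A luminometer would miss such a contribution just as a blot does.

Thus, prepare pairs from one lysate at 150, 450 and 600 mM NaCl, incubate with 100 µg/mL RNase A or buffer, and capture. Your complex may need an intermediate concentration if salt alone abolishes the signal. If R drops only in the saltier pairs, score the interaction as RNA-dependent at high salt.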